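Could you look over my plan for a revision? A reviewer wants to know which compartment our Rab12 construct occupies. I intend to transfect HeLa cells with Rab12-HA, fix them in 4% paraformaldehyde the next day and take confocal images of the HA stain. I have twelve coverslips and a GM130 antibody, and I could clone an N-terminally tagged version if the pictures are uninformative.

Extract the cells with cold digitonin before you fix them. Fixative traps soluble protein, and HA-tagged Rab12 in transfected HeLa looks cytosolic with the tag at either end, so recloning won't clear the picture. After extraction, it shows a Golgi pattern. My bet is that free Rab12 drowns out a pool already sitting there, though the treatment could also shift the protein.

Rinse the live cells twice in 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Give them 5 minutes on ice in that buffer plus 40 µg/mL digitonin, wash well without detergent, then fix and stain for HA and GM130.

Labs don't all get the same result, so confirm the GM130 overlap yourself. Spend some coverslips on direct fixation, untransfected cells and soluble GFP, which should wash away.

If dim, directly fixed cells share the pattern, tell the reviewer that your images support a Golgi pool. If only extracted cells show it, get live images or an endogenous stain before naming the compartment.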